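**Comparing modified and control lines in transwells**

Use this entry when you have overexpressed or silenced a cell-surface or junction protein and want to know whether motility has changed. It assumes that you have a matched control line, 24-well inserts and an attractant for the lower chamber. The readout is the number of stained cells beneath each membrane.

1. Seed about 2 × 10⁴ cells per insert, even for poor migrators. Crowded, sticky cells can restrain each other, reversing the apparent effect.
2. Include inserts at 2 × 10⁵, since crowding does not distort every comparison.
3. Pilot both lines at 4, 8 and 16 hours, below their doubling time. Choose the earliest countable point with sparse cells still mostly single, because waiting allows clumping.
4. Rescue low counts with whole-membrane scoring and extra inserts, which add no crowding.
5. Report modified-to-control ratios by density at matched times. The sparse ratio better reflects individual motility.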